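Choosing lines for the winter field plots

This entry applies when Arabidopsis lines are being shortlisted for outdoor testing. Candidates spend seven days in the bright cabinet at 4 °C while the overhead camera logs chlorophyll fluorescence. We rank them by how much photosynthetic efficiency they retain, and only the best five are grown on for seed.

1. Leave 60 minutes between daytime measurements. Faster pulsing adds few photons but can substantially inhibit chilled plants, so we could reject good lines for sensitivity to the instrument.
2. Limit daytime dark relaxation to about two minutes. Most fast quenching relaxes by then, and longer darkness may add stress.
3. Include cabinet controls shielded from daytime pulses, because the hourly limit has little evidence behind it. Compare predawn Fv/Fm daily and ΦPSII once on day seven.
4. If routinely measured plants trail the controls, repeat with wider spacing before shortlisting, since the ranking may be distorted.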